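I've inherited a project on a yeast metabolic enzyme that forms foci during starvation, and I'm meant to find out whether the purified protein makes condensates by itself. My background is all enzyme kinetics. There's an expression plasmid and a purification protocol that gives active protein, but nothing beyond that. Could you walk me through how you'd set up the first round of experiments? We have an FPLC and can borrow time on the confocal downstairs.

I'd begin with a screen of pH against protein concentration, because starved yeast cytosol can drop from above pH 7 to around 6, which drives several metabolic enzymes to assemble.

1. Finish the purification with size exclusion in 20 mM HEPES pH 7.4, 200 mM KCl and 1 mM DTT. Confirm activity, concentrate to about 100 µM and spin before use.
2. Label a little with an NHS dye, remove free dye and mix it in at about 1%. Fluorescent protein fusions can alter assembly.
3. Test 1, 5 and 20 µM enzyme at pH 5.5, 6, 6.5 and 7.4, in 50 mM MES or HEPES with 150 mM KCl and 5 mM magnesium chloride. Run each with and without 5% PEG 8000.
4. Image 20 µL samples in passivated glass-bottom wells after 10 and 60 minutes, including buffer-only and unlabelled controls.
5. Return any hits to pH 7.4 and check that they dissolve and retain activity, which argues against denaturation.

Spheres that fuse suggest liquid condensates, but rods or reversible solid clusters could be just as relevant. Many enzymes form filaments too thin to resolve, so pellet clear samples at 100,000 g or try negative-stain EM before calling them negative.

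If nothing assembles, add substrates, products or allosteric effectors at saturating concentrations, then try starved-cell lysate to test for a missing partner.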